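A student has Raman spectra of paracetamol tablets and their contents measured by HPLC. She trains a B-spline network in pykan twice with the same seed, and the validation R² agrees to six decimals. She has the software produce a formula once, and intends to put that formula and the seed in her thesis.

**Will the seed let a reader recover her formula?**

It may not. Conversion chooses and fits a function for each edge, and identical reruns can give good or worthless formulas.

**What should she do?**

She should run about ten seeds, repeating at least three, including the worst and her chosen one, about six times. She should save every formula and check its validation accuracy and fidelity, 1 − Σ(formula − network)²/Σ(network − network mean)², calculated from predictions.

**Can she avoid the instability?**

Yes. A network trained with Chebyshev edges is itself a formula.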